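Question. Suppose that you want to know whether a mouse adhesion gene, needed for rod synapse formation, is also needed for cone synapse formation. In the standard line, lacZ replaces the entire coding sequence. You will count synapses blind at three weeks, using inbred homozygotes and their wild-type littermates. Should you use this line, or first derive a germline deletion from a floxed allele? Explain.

Model answer. Genetic background is the usual concern, but inbred littermates take care of it.

More interesting is that a reporter allele is standing in for total loss. A disabled gene can keep a little activity, enough for its least demanding tasks. Gene traps such as Sema6a LacZ apparently spare a whole cell type in this way, probably by splicing around the cassette, so that a shared requirement looks selective. Normal cones beside defective rods would resemble that pattern.

However, such a leak requires coding exons from which protein can still be made. This line has none, so no splicing event could restore the product. It is already a germline deletion, and deriving another would cost generations of breeding without removing any more function. Use the standard line and compare cone synapse counts as planned.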